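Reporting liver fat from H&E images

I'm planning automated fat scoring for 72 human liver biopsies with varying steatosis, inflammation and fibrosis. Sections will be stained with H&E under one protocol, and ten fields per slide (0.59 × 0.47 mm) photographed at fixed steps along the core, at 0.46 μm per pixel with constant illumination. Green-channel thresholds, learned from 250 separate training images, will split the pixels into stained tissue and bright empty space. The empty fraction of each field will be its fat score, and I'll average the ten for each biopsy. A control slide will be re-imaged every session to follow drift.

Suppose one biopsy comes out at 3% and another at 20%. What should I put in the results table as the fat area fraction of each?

Paraffin processing dissolves lipid, so a fat droplet appears in an H&E section as a hole. A green-channel threshold finds holes well because eosin absorbs green light and empty space transmits it. However, vessel lumens, open sinusoids, cracks and the glass beside the core transmit it equally well. Training cannot separate these by brightness, so your score measures all empty space.

Whether that matters depends on how much of it is not fat. Each field covers about 0.28 mm². As rough examples, one vein 150 μm across occupies 6% of a field, and a crack 20 μm wide running its length occupies 4%. Averaging ten fields dilutes an occasional vein, but sinusoids occur throughout, and every such space adds to the score. A background of several percentage points is quite plausible, with much more if fields overlap the edge of the core. It will also vary with fibrosis, sinusoidal dilation and fragmentation, so you cannot subtract one constant. The control slide follows imaging drift and will not reveal this error.

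The 3% biopsy could therefore contain almost no fat. The 20% biopsy probably contains substantially more if its section is intact and fills the fields, but its true fraction could still be well below 20%.

You should not enter either number as a fat area fraction. As they stand, report 3% and 20% as "unstained area fraction". To obtain fat fractions from the same images, mask the background outside the tissue, then classify the empty regions by size and shape, keeping round droplets and droplet clusters while rejecting vessels, sinusoids and tears. Divide droplet area by tissue area including the droplets, and check the results against blinded manual point counts on a subset that includes lean and fibrotic biopsies.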